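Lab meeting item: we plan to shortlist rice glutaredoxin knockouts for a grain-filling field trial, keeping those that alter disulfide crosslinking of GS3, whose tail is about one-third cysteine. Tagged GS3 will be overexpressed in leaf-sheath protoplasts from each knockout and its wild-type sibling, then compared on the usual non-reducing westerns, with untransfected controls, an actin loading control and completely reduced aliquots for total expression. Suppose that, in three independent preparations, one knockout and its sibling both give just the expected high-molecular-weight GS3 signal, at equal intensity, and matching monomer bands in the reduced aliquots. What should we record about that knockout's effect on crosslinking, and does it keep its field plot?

Let's start with what the controls settle. Untransfected cells establish that the signal is GS3, actin and the reduced aliquots show comparable loading and expression, and collapse to monomer indicates that the large species depends on disulfides. Three preparations make a chance match unlikely. What we have not established is when those disulfides formed.

We are overexpressing a protein whose tail is one-third cysteine, then extracting it in air without reductant. The protocol as described has no step to block free thiols, and these readily oxidize and exchange during lysis and heating in SDS. GS3 could be largely reduced in the sibling's cells and heavily crosslinked in the knockout's, yet end up entirely in large complexes in both tubes. That would reproduce every time, and the reduced aliquots would still match. With this many cysteines, it is a very plausible outcome.

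Does the blot offer any reassurance? We see only high-molecular-weight material, with no monomer in either genotype, so the readout is already at its ceiling in wild type. Losing a glutaredoxin would most naturally increase crosslinking, and we have no remaining pool whose conversion could show that. Even if the complexes formed inside the cells, overexpression could have driven them to completion, and equal intensity near the top of a gel says little about how many bonds they contain. The knockout may truly do nothing, perhaps through redundancy, but we could get this same picture from one that matters.

We should repeat the comparison with thiols trapped at harvest, quenching the protoplasts in TCA and solubilizing with N-ethylmaleimide, and with GS3 expression lowered to seek a measurable monomer fraction in the sibling. Matching ratios of monomer to complex would then be a meaningful negative.

For now, we record the effect on crosslinking as undetermined. The risk of discarding a real candidate is too high, so the knockout keeps its plot pending that repeat.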